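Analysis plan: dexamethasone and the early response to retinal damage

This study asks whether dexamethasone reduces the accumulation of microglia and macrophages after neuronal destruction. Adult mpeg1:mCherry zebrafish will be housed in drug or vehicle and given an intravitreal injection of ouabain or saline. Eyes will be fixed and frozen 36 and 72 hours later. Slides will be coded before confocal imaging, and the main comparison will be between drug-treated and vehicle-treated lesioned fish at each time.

Use all L-plastin-positive cells as the primary count, with no requirement for mCherry. The reporter labels essentially every leukocyte in control retina but misses many apparent macrophages soon after a lesion. With a red-only or double-positive count, a drug effect on reporter expression could also pass for a change in cell number.

1. Cut 5 µm cryosections and keep adjacent ones for identification.
2. Block for 30 minutes in 20% goat serum, incubate overnight with titrated rabbit anti-zebrafish L-plastin, and apply a far-red secondary for one hour. Add DAPI. Watch for red photoreceptor autofluorescence.
3. Select three or four non-adjacent sections per fish. Trace the region between the bases of the outer nuclear and ganglion cell layers, following the edge of dense DAPI staining where the latter is lost.
4. Score each intact nucleus surrounded by L-plastin-positive cytoplasm, excluding ingested pyknotic nuclei.
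5. Calculate 100 × count / length in µm along the base of the outer nuclear layer, since swelling and thinning distort area. Compare treatments using one mean per fish.
6. Record mCherry separately, and report 1 − (double-positive cells / L-plastin-positive cells) for every group and time. Do not use reporter status to classify cells as resident or recruited.
7. Stain adjacent sections for Mpx and with H&E in every group at both times. Macrophages are irregular and contain vacuoles and debris, while neutrophils have banded or segmented nuclei. Ramified microglia show poorly in H&E.
8. Interpret the count as approximately microglia plus macrophages if macrophage morphology predominates and neutrophils are rare. Otherwise, subtract neutrophil density or report total leukocytes.

Support for this approach comes from few fish in one lesion model, without lineage tracing or lymphocyte markers. Steps 6 and 7 will show how well it applies under dexamethasone. Amplifying mCherry with an antibody is untested and will not substitute for L-plastin.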